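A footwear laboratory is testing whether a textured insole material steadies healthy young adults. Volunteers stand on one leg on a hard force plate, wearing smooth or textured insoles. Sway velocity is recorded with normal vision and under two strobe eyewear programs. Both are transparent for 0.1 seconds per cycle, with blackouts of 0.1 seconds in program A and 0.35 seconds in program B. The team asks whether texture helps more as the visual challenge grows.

What would most people try first? They would regress insole benefit on program level, assuming B is harder.

Why does that fall short? Occlusion is blackout/cycle and frequency is 1/cycle, giving 50% at 5 Hz for A and 78% at 2.2 Hz for B. Two things change together, and healthy sway in this stance has usually plateaued by 50% occlusion.

What should the team do? They should estimate the benefit separately for each program, treating programs as categories, and call B harder only if smooth-insole sway confirms it.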